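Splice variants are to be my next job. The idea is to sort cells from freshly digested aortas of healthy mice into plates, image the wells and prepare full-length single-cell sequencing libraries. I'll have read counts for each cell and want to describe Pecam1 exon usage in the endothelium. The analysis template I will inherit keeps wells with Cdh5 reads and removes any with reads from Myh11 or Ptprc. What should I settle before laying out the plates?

The Myh11 rule needs settling first. Targeted single-cell RT-PCR finds this smooth muscle transcript throughout fresh mouse aortic endothelium, at far lower levels than in muscle. That isn't established for sequencing, but if my libraries pick it up too, the template will remove the cells I came for.

I'll therefore reserve wells for smooth muscle from each digest. I'll keep wells showing one cell and expressing Gapdh and Hprt, and still reject those with the leukocyte marker Ptprc.

Next comes the deciding plot, which shows log-normalized Myh11 counts in Cdh5-positive cells beside the muscle cells. If most candidates have none, I'll leave the template alone. Candidates in the muscle range will be flagged as ambiguous. If most have a little and sit clearly below muscle, I'll try the midpoint of the two medians on that scale, provided it falls in the gap. I'll keep cells below it, including zeros, and exclude those strong for both lineages. I'll repeat the exon analysis with the threshold two to four times higher and lower in unlogged counts, roughly equivalent to one or two PCR cycles.

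Finally, the retained population must express endothelial Gpr116 and Eltd1, with little or no Lgr6 and Mrgprf, once I've seen that my muscle libraries contain those two.

My benchmate asks, "How much can you trust that threshold, and what if the groups just run together?"

It is a starting point borrowed from RT-PCR. It selects cells, and it cannot remove any muscle RNA that came along with them or tell me where the Myh11 originated. I'll report findings that move with the threshold as dependent on it. If cells overlap muscle or the population fails the identity genes, I'll set them aside as ambiguous and describe splicing only in those that pass.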